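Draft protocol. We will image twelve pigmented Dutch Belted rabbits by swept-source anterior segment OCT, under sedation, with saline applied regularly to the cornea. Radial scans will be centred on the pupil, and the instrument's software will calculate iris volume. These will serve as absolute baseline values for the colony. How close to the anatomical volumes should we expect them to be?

Comments. Corneal drying could blur the images, but your saline covers that.

My concern is that the target shades its own deeper parts, and a program must decide where it ends. Poorly lit margins can be consistently excluded. In human eyes this is probably why automatic outlines clip the iris root, which, with losses at the pupil margin, costs about 7-10% of the volume even on clear scans.

Your rabbits also have pigmented irises, so I suspect that the baselines will be low. Their anatomy differs, though, and the human adjustment of 3-3.5 µL can't be borrowed. Measure your own:

1. Choose a subset of eyes spanning the range of volumes.
2. Correct the root, pupil margin and posterior surface on every slice.
3. Have a second reader check, noting where the root is uncertain.
4. Recompute, and subtract automatic from corrected volumes. Clipping should show as positive differences.
5. Apply a consistent offset as a labelled estimate, or correct every eye if it varies widely.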